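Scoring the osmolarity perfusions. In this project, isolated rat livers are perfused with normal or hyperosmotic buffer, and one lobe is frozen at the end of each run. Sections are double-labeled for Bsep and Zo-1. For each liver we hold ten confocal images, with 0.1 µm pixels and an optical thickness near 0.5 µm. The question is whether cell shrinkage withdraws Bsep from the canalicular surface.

1. Lay profiles 8 µm long and 0.3 µm wide squarely across straight canaliculi, so that both ends reach cytoplasm.
2. Choose the 20–30 per image with the most symmetric Zo-1 peaks and deepest valleys, rejecting height mismatches above 15%. Uneven peaks suggest tilt, and looking at Bsep would bias your choice.
3. **Take the membrane reading at the junctions, and leave the center out.** Add up Bsep in a 0.5 µm band centered on each Zo-1 peak to obtain M. Although the center looks ideal, it can darken simply because the slice crosses lumen instead of microvilli. This is the likely, though unproven, reason that center/cytoplasm and inside/total scores blur treatment effects.
4. On both flanks, add up the neighboring 0.5 µm (N) and a 1 µm band farther into the cell (F), since retrieved Bsep moves there.
5. Calculate M/(N + F), which drops with retrieval. Average by liver, because profiles from one organ are not independent.
6. Verify that control livers agree and that a known retrieval stimulus lowers the value, so that you can trust a negative result.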